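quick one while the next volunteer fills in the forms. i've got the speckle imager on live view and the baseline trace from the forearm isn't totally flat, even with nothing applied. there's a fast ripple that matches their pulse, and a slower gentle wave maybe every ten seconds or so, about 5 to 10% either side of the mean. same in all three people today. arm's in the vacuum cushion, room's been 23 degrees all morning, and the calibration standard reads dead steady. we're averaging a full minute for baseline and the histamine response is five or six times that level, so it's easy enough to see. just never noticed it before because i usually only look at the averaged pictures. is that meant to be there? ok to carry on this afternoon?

Yes, that's meant to be there, and you're fine to carry on. The fast ripple is the pulse reaching the skin's small vessels. The ten-second wave is normal vasomotion, the rhythmic tightening and relaxing of arterioles, probably with some contribution from blood pressure waves at the same frequency. Swings of 5 to 10% are ordinary in resting skin, and your steady calibration standard points away from the instrument.

Your one-minute baseline covers about six slow cycles, so they largely average out, and what's left is tiny beside a five- or sixfold histamine response. If you extract a peak value, average over 20 to 30 seconds around it so that a single crest doesn't inflate the number.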